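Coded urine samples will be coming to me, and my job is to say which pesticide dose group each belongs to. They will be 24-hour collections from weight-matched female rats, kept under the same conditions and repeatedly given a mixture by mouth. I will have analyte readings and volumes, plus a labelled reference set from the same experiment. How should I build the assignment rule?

Every tube holds a whole day's urine from rats kept the same way, and that affects which numbers I feed the rule. Nanograms excreted sounds like the sharper input. Yet in these animals it fits dose only marginally better for most polar metabolites, and by report it fits worse for parent compounds and some metabolites. Converting across the board might cost me correct assignments.

I will settle the inputs on the labelled set alone. If its volumes drift with dose, I will report assignments under both measures. If they don't, I will subtract group averages from log concentration and log volume and find the slope of the first against the second. Analytes with slopes clearly below −0.5 become candidates for amount, because their groups tighten on the log scale.

Then I can assign each sample to the nearest group mean across standardised log values, leaving out one reference rat at a time to see which neighbouring doses get confused. I will lock the rule before opening the coded set, with concentration for every analyte that shows no clear benefit from conversion.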